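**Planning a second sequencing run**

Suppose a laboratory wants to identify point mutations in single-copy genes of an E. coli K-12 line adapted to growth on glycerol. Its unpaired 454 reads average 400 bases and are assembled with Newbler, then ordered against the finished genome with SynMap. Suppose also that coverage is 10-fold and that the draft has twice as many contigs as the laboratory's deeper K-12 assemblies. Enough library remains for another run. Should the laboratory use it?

More sequencing is worthwhile here. There is a familiar case in which it is wasted: drafts of this type show only about half of the reference's tRNA genes, with the losses concentrated in tandem clusters and rRNA operons at contig breaks, and that deficit remains at about 50-fold coverage. A laboratory hoping to raise its tRNA count should examine the missing loci before spending anything.

This laboratory wants base calls in single-copy genes, and its evidence of shallow sequencing is the coverage and the contig number. With this pipeline, contig number levels off by about 20-fold and is roughly twice as high at 10-fold, which matches the draft described. At an average of ten reads per position, some stretches receive very few, so real mutations can be missed and read errors can pass for mutations. Additional reads address both problems.

The usual procedure applies.

1. Choose a depth comfortably beyond the point where contig number levels off, such as 30-fold.
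2. Calculate the additional reads as (target coverage − current coverage) × genome length ÷ read length. For a 4.6-million-base genome, this is 20 × 4,600,000 ÷ 400, or 230,000 usable reads.
3. Sequence the remaining library, pool both runs and remove duplicate reads.
4. Reassemble, and check that the contig number has fallen toward that of the deeper assemblies.
5. Map the pooled reads to the reference and call variants, requiring good base quality and support from both strands. Inspect calls beside homopolymers closely, since 454 reads are prone to errors there.
6. Confirm the mutations that matter by PCR and Sanger sequencing.

Success should be judged by fewer gaps and better-supported calls in the genes of interest. The laboratory should order the second run.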